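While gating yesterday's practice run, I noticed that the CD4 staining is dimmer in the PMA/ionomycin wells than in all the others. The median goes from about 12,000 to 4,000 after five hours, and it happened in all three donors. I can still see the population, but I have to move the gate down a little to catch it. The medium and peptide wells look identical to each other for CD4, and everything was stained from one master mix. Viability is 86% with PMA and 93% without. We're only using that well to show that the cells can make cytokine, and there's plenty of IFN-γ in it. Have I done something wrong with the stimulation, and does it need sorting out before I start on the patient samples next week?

You've done nothing wrong, and you can go ahead next week. PMA activates protein kinase C, which makes T cells internalise and degrade CD4, so a threefold drop over five hours is normal. The small fall in viability is also expected, and the strong IFN-γ shows that the control is doing its job.

Give the PMA wells their own lower CD4 gate, keep one shared gate for the medium and peptide wells, and save that in your analysis template. Check that your CD3 gate is generous too, as CD3 can dim with stimulation. If a patient's CD4 population ever merges with the negatives, gating on CD3+ CD8-negative cells, or simply all CD3+ cells, is good enough for this control.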